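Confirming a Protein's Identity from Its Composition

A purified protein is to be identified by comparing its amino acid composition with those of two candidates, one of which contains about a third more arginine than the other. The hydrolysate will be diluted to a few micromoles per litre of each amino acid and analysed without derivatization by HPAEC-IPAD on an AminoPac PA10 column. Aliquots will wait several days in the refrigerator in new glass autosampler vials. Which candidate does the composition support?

The identification rests on arginine, which is barely retained and elutes in the same early position as a signal from unwashed glass. In 1.5 mL vials, that signal amounts to about 0.6 µmol/L of apparent arginine at first and about 2.4 µmol/L after a week at 4 °C. A true 5 µmol/L can thus read half as high again, which exceeds the difference between the candidates. Converting to mole percent does not help, because the excess inflates arginine's share and depresses all the others.

Prepare the hydrolysate dilutions, standards and blanks in polypropylene, where water gives only a slight, stable negative signal at that position.

The glass effect is known for a single supplier's products, and its reach beyond them is uncertain. If glass is required, inject water from both materials, fresh and after the longest planned wait, with a low arginine standard. Glass that gives no peak can stay in use. Otherwise, choose between the candidates only from a composition measured in polypropylene.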